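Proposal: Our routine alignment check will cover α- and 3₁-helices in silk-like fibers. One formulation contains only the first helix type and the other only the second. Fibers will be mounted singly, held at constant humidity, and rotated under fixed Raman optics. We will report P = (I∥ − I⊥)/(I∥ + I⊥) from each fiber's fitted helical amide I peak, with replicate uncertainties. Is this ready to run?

Review: Unequal instrument response to the two polarizations is the customary objection, but rotating the sample under fixed optics removes it.

More interesting is that two structures with opposite signatures are read at the same spectral position. If such signals are added, both can disappear. This probably happens in silk containing both helices, where amide I can look isotropic and the bands at 1266, 1241 and 1416 cm⁻¹ must also be isotropic before the helices are called random.

The signals have to enter the same spectrum or average, though. Here each fiber holds one helix type and is measured and reported individually, so the standard single-type calculations apply. Increasing axial alignment should move P toward about +0.7 in the α formulation and −0.7 in the 3₁ formulation. Amide I is adequate for both, and the check can run as written.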